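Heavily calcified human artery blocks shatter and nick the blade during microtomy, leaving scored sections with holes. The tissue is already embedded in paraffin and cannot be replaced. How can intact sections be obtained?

Use surface decalcification, which softens the exposed calcium without re-embedding. Try it on your least valuable block first.

- Gently expose the tissue with an old blade.
- Place the block face down in 10% formic acid for 15 to 30 minutes, extending towards an hour if it still feels gritty.
- Rinse well, blot and chill on wet ice for about 10 minutes.
- Realign carefully and cut slowly at 4 to 5 microns with a fresh, firmly clamped blade, preferably one made for hard tissue.
- Collect the very first sections, because only a shallow layer is softened. Repeat the soak when scoring returns.
- Mount on charged slides and dry overnight at 37°C before baking, since these sections lift easily.

Acid can damage nucleic acids and some antigens. If those matter, use 10% EDTA at about pH 7.4 for several hours to overnight. Both treatments remove mineral, so for von Kossa or alizarin red, try adhesive tape transfer on the untreated block first. Micro-CT can also record the calcium beforehand without consuming tissue.

If a large nodule still won't cut, melt out the wax, take the tissue back through xylene and alcohols to water, decalcify fully in EDTA and reprocess. Allow days to weeks, checking the endpoint by radiography.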